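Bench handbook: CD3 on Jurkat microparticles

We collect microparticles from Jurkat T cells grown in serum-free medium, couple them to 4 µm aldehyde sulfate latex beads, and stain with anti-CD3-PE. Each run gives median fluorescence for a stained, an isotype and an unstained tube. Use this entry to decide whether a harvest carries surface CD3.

1. Run the same antibody on microparticles from cells confirmed to lack CD3, such as Raji and THP-1. Antibodies can stick to particles without their target, exceeding both isotype and particle-free controls.
2. Match preparation, particle amount, clone, fluorochrome and concentration, so that backgrounds are comparable. Filter and titrate the antibody.
3. Include CD41 on platelet microparticles to show that the assay works.
4. Test each antibody on blocked, particle-free beads, because labs differ on whether blocking prevents binding to latex. Try glycine plus 5% BSA.
5. If background persists, try staining and washing particles before coupling, so that less free antibody meets the latex. Process antibody alone too, since aggregates may pellet. Neither order is proven better, so keep the negative particles with both.
6. Subtract negative particle fluorescence from Jurkat fluorescence. Report CD3 only if the difference consistently exceeds the variation among negative preparations, which is your noise.
7. Otherwise, record "no specific staining detected." Dim vesicles can be missed, so this does not prove absence. Check weak or important results by immunogold electron microscopy.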